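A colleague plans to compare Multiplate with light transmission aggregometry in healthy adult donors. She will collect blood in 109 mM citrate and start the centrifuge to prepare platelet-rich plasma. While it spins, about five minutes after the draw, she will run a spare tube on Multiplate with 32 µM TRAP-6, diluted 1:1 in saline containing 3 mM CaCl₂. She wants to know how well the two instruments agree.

The schedule needs changing. At five minutes, calcium diluent gives about 20 units less TRAP aggregation than plain saline, although from 30 minutes it gives about 20 more. Her Multiplate readings would be temporarily depressed, and she could blame the instrument for a timing effect. Hirudin tubes with saline largely avoid the dip, but introduce a different anticoagulant. If she had to test immediately, she should use plain saline with its own reference range. Since she must wait for plasma anyway, she should keep the calcium and run both instruments 30 to 120 minutes after collection.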